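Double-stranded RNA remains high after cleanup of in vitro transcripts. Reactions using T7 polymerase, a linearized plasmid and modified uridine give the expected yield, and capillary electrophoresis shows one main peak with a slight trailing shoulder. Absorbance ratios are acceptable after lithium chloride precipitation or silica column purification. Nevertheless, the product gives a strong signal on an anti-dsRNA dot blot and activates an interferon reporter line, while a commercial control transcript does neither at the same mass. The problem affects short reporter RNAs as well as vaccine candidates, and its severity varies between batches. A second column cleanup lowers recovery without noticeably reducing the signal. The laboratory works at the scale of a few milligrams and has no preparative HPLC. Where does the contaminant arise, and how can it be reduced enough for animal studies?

The dsRNA most likely comes from T7 polymerase itself, which rebinds finished transcripts and extends their folded-back 3' ends, consistent with the trailing shoulder. It can also make antisense RNA from template ends, especially 3' overhangs. Neither lithium chloride nor silica separates these products from mRNA.

Cellulose purification is the best fix at this scale. Load up to about 0.5 mg RNA per 0.14 g of prewashed cellulose in 10 mM HEPES pH 7.2, 0.1 mM EDTA, 125 mM NaCl and 16% ethanol. Shake for 30 minutes in a spin filter and collect the unbound RNA, then repeat with fresh cellulose and precipitate. Expect around 90% dsRNA removal and 65 to 80% recovery. Make the buffer fresh, since binding depends on the ethanol concentration.

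To reduce formation, linearize completely with an enzyme leaving blunt ends or 5' overhangs, and stop reactions once yield plateaus. Compare lower magnesium and fed, low-concentration modified UTP in small reactions. Transcribing templates from good and bad batches side by side will show whether template quality explains the variation.

Before dosing animals, require dot blot and interferon signals close to the commercial control at equal mass. If dsRNA persists, use an engineered low-dsRNA polymerase. If only the interferon response remains, check capping and remove residual 5' triphosphates with phosphatase.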